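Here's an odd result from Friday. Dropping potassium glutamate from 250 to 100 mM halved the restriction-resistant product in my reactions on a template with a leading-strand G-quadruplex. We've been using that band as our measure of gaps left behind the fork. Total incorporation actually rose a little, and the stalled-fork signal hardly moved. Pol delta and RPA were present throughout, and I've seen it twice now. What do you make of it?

You may have lost contaminating lagging-strand daughters rather than leading-strand gaps. They can resist a cut just past a leading-strand lesion, and lower salt with Pol delta can reduce this, possibly through greater strand displacement. Whether that holds at a quadruplex needs checking.

Alternatively, you are leaving just as many gaps but filling them faster, which also fits higher incorporation with little change in stalling. The quadruplex may be somewhat less stable too, although 100 mM potassium keeps most well folded.

First exclude a digest effect, because carried-over salt could leave more duplex uncut in the 250 mM samples. Stop both reactions, desalt into the same buffer, and digest with a duplex spike. If the difference disappears, that was the cause.

Otherwise, run the resistant band from ligase-free reactions on a denaturing gel. If low salt removes Okazaki fragments but spares stalled and restart strands, you were counting lagging-strand daughters. Try staggering sites from about 20 to 85 nt downstream, using the shortest window that clears them, since shorter gaps are lost too.

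If the leading-strand products fall, run a pulse-chase at both salts, sampling at about 5, 10, 20 and 60 minutes for native and denaturing gels, with a quadruplex-disrupting mutant alongside. Normalise to full-length product before digestion. Similar early resistance that decays faster at 100 mM means filling. Less from the outset suggests fewer gaps, or priming closer to the quadruplex so that the site becomes duplex. Closer priming should leave the stalled leading strand intact, whereas filling extends it.

If that is ambiguous, make the products at 250 mM, purify them, and compare filling by Pol delta with PCNA, RFC and RPA at each salt. That separates gap filling from anything happening at the fork.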